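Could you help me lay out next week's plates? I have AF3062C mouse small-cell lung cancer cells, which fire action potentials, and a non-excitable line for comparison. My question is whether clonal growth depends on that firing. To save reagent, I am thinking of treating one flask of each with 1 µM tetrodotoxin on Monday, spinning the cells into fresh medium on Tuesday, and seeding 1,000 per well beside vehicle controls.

Spend the reagent on the plates themselves. Tuesday's spin would remove a reversible blocker, and AF3062C cells released from a day of tetrodotoxin can make extra colonies, for reasons still unresolved. Continuous exposure suppresses their colonies, so your shortcut could invert the answer.

Seed both lines untreated on Monday. On Tuesday, add 1 µM tetrodotoxin or vehicle, and include it in every feed for 10 days. Then stain and count, expecting no response from the non-excitable line. Judge dependence on firing by comparing these continuously treated wells with vehicle.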